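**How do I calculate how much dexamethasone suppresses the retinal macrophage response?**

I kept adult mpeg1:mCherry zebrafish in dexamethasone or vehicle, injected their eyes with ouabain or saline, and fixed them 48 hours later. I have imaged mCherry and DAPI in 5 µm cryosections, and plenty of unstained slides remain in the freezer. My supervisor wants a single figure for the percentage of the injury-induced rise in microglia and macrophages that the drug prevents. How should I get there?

**Best answer**

Most people would count red cells and compare the groups. That works in healthy retina, where essentially all leukocytes express the reporter. At 24–72 hours after ouabain, however, many apparent macrophages lack it. You would underestimate the rise, and any effect of the drug on reporter expression would look like a change in cell number. Base your calculation on L-plastin instead.

1. Block spare sections in 20% goat serum for 30 minutes. Apply titrated rabbit anti-zebrafish L-plastin overnight, then a far-red secondary for one hour, and add DAPI.
2. In three or four non-adjacent sections per fish, outline the region between the bases of the outer nuclear and ganglion cell layers. Where the latter is destroyed, follow the edge of dense DAPI staining.
3. Count every intact nucleus surrounded by L-plastin-positive cytoplasm, **whether or not the cell is red**. Skip engulfed pyknotic nuclei.
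4. Calculate 100 × count / length in µm along the base of the outer nuclear layer, and average within each fish. Swelling would distort counts per area.
5. Because L-plastin labels other leukocytes too, stain neighbouring sections for Mpx and with H&E in every group. You want few Mpx-positive neutrophils and mostly irregular, vacuolated cells containing debris. Otherwise, subtract the neutrophil density or call your result total leukocytes.
6. For each treatment, take the rise as the ouabain mean minus the saline mean. Percentage suppression is 100 × (1 − rise with drug / rise with vehicle).

The evidence for the reporter gap comes from a few fish in one lesion model, and its size has not been quantified. Measure yours in each group as 1 − (double-positive cells / L-plastin-positive cells), taking care over red photoreceptor autofluorescence. Don't assume an anti-mCherry antibody will rescue the missing cells, as that is untested.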